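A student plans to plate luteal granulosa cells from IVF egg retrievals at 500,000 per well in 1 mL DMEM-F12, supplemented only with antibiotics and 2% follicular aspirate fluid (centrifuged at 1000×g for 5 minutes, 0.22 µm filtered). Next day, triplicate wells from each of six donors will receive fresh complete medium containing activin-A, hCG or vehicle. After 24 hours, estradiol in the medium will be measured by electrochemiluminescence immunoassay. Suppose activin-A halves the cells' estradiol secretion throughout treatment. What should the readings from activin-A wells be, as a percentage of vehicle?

The follicular fluid supplement is itself a rich source of estradiol. Fluid from IVF follicles typically contains several hundred ng/mL, which spinning and filtering will largely leave in place. At 2%, the fresh medium therefore brings roughly 5–15 ng/mL into every well, and the immunoassay cannot distinguish this from secreted hormone.

That would matter little if the cells made much more. However, granulosa cells need androgen from outside to make estradiol, and the diluted fluid supplies very little. Their output in 24 hours is likely to be roughly 1 ng/mL, and perhaps less. With a background of 10 ng/mL, vehicle wells would read 11 and activin-A wells 10.5, or about 95%. Sharing the background does not cancel it from a ratio.

The readings should therefore be roughly 90–100% of vehicle, and the halving could easily be lost in assay variation. The student should use charcoal-stripped fluid or a defined supplement, wash the cells before treatment, add about 100 nM androstenedione, and subtract the estradiol measured in cell-free wells.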